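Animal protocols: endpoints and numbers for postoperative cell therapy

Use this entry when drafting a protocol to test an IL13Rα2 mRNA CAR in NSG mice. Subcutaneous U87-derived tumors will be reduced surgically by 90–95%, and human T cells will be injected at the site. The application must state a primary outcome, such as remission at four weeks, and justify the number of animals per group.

1. Base group sizes on log bioluminescence versus same-donor mock cells. Four-week remission leaves almost no margin, because unexpanded CAR-free T cells clear most or all of these tumors.
2. Specify about five days of activation and expansion for every preparation. This lowers control clearance, but only to around half.
3. Schedule doses on days 0 and 5, with repeated imaging over days 2–8, since controls start regressing around day 8.
4. Your CAR's timing may differ, so write later imaging for relapse and delayed response into the protocol.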